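Why collect fish semen into a syringe already holding storage solution? In sole, urine comes with the semen and probably activates the sperm prematurely, so motility is lost even while the volume is being measured. Protection must arrive before the damaging reaction gets its chance.

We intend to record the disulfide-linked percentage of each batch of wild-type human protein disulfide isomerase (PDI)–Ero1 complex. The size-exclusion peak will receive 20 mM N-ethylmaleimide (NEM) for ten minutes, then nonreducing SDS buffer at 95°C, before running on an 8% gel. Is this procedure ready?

It assumes that the protective reagent gets there first, yet anything left active can still destroy what is being counted. NEM is our storage solution, the disulfide our resting sperm, and PDI's resolving cysteine the urine. Early addition is insufficient here, because that cysteine apparently stays buried until unfolding lets it break the bond. Batches can read severalfold low regardless of NEM dose or time.

Amend the procedure:

1. Measure the co-purified partners' molar ratio on a reducing gel.
2. Run a PDI Cys400-to-alanine complex alongside, checking that it migrates like the wild type.
3. Suspect bond loss if association and mutant linkage far exceed wild-type linkage.
4. Log all three values, marking the wild-type percentage "at least".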